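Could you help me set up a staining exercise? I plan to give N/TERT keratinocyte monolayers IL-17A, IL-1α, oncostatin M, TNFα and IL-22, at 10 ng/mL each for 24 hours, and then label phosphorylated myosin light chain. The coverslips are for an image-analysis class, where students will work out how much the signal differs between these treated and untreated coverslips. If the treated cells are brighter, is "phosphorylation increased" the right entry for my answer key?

Brightness in these images comes from antibody bound to phosphorylated light chain in the cells on the glass. It misleads when carried over to epidermis, since this mix raises the signal in monolayers but lowers it in reconstructed tissue. Your students are describing only the coverslips they measure, so the usual reading is correct. Stain both groups together, image them with identical settings, subtract background, and divide the treated mean by the untreated mean. Enter that fold change in your key as increased phosphorylation in the treated monolayers.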